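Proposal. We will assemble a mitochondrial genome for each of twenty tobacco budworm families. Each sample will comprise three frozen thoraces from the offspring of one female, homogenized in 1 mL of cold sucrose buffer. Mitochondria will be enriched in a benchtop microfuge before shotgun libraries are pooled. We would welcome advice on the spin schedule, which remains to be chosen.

Review. Pooling insects usually raises fears of mixed haplotypes, but yours share a mother and hence a mitochondrial lineage.

I would look harder at relying on sedimentation alone. Selecting on one characteristic admits everything that happens to have it, and the whole catch is easily credited to the target. Milk analysts face this after enzymatic cross-linking, when chromatography overstates surviving whey protein, probably because reaction products lie under its peaks.

Your equivalent of a peak is the pellet, where nuclear material can accompany mitochondria. Budgeting reads on its presumed purity could leave all twenty assemblies short of coverage.

Specifically, 1,000 × g fails to clear much of the nuclear DNA from moth thorax, and a subsequent 6,000 × g pellet gains nothing over whole tissue. Going straight to top speed would probably carry that DNA into your libraries too.

Please specify three 10-minute spins at 4 °C: 1,000 × g for debris, about 6,000 × g for nuclear material, and 13,000 × g to recover mitochondria from the remaining supernatant. Select the middle force from 2,000, 4,000, 6,000 and 8,000 × g, judging by final DNA yield and mitochondrial-to-nuclear qPCR ratio. Provisionally allow for about a quarter of reads being mitochondrial, and pilot-sequence a final pellet before pooling.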